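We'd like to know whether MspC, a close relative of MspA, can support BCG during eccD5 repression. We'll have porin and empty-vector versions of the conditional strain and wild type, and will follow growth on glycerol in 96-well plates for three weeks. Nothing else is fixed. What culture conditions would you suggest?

Your intervention widens access to a cell whose envelope machinery is faulty. Such cells may receive more of everything small, including trace nutrients that are useful at low doses and harmful at higher ones.

With MspA in conditional eccD5 M. tuberculosis, both the copper and the zinc of 7H9 are individually inhibitory, probably for that reason. I can only suspect the same for MspC in BCG, but it would make an effective porin look feeble.

I'd mix the base yourself and omit both, since removing just copper leaves zinc to act. Use 0.5% glycerol and 0.01% tyloxapol, without albumin, Tween or iron. Iron is tolerated in M. tuberculosis, so restore 40 mg/L ferric ammonium citrate first if growth is inadequate. Reserve wells for each metal alone at its 7H9 concentration. Judge sensitivity by whether the unrepressed conditional strain lags with the porin relative to empty vector, because wild type may well look healthy throughout.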